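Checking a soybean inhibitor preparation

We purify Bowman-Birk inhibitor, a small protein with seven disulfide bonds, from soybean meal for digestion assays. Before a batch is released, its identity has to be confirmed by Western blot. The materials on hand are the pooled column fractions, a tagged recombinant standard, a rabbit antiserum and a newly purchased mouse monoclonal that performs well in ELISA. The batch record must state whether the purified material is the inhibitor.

Blot the soybean material both reduced and non-reduced, and let that material decide the conditions. Seven disulfides and a good ELISA do not justify leaving out reductant, and the standard cannot settle the matter. Monoclonal 1C4, for instance, recognizes non-reduced recombinant Ara h 2 yet can entirely miss the natural allergen from roasted peanuts unless it is reduced.

1. Make 4× buffer from 200 mM Tris at pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol and a trace of bromophenol blue. Make a second lot without DTT, so that reduction is the only variable.
2. Divide both the soybean pool and the standard between the buffers, using three volumes of protein to one of buffer. Reduced tubes will contain 75 mM DTT. The soybean pair matters most, because natural and recombinant protein can respond differently.
3. Heat for 10 minutes at 95 °C and load duplicate gels with 2 µg per lane. Leave space between the treatments, because DTT diffuses sideways.
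4. Stain one gel with Coomassie to establish that protein was loaded.
5. Transfer the other to nitrocellulose, block it and apply the monoclonal. Try 1:1,000, followed by alkaline phosphatase anti-mouse at 1:5,000 and BCIP/NBT. These dilutions suit 1C4 and may need adjusting.
6. If possible, probe an extra blot with the antiserum and an anti-rabbit secondary. Binding at several epitopes makes it less dependent on sample treatment.
7. Adopt whichever buffer reveals the soybean protein. A reduced band of the expected size supports identity even if its partner lane is blank. If only the monoclonal fails, question its recognition of the epitope before rejecting the batch. Do not estimate yield against the standard from this blot, since the two may bind unequally.

The peanut evidence is qualitative, unexplained and limited to one antibody. Some monoclonals need intact disulfides, so ours must be tested both ways.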